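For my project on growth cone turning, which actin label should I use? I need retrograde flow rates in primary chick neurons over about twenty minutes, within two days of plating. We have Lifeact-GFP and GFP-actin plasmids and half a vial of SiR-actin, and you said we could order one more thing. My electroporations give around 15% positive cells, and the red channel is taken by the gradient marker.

I'd use Lifeact-GFP. It expresses within a day, leaves red free, and usually shows enough moving texture for flow kymographs. Since you measure growth cones individually, 15% positive cells should be plenty.

Image at 24 to 48 hours and choose dim cells with normal morphology, because high Lifeact expression alters actin dynamics. Use TIRF or a spinning disc at 37 °C with a 60x or 100x objective, starting with 100 to 200 ms exposures every 3 to 5 seconds at low power. Draw kymographs along filopodial bundles on both sides of the growth cone, expecting a few µm/min.

If the Lifeact signal is too smooth to track, try your GFP-actin at very low expression. It incorporates into filaments and gives speckles that report flow directly, although it needs a sensitive camera. SiR-actin is far-red and would label most cells, but it is a jasplakinolide derivative that can slow the flow you're measuring and labels fresh leading-edge actin poorly. I'd keep it as a fallback, at 100 nM or less, checked against Lifeact rates.

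Hold off on the order until you've run a pilot. If too few labelled growth cones land in the gradient, spend it on SPY650-FastAct, a far-red dye better suited to dynamic actin. In that pilot, compare outgrowth and turning with untransfected neighbours in transmitted light, which gives you a free check on the label.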